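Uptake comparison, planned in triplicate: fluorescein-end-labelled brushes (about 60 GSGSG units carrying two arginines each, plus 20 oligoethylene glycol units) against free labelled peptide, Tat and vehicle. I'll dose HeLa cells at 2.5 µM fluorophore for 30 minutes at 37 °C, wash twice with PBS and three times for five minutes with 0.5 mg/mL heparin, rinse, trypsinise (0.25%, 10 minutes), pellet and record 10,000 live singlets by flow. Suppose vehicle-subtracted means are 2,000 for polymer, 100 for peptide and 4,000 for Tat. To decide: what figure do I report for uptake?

With about 120 arginines per chain, your polymer could cling to cell surfaces. However, the whole dose contains roughly 0.3 mM arginine, while each heparin wash supplies roughly 3 mM negative charge against the small fraction left behind. Ten minutes of trypsin then strips surface proteins and can cleave accessible arginine peptides. About half the signal would have to remain outside to change the result twofold, and 95% to erase the advantage over peptide. Both are unlikely after that treatment.

Fluorescein also dims in acidic endosomes, potentially severalfold, so the signal isn't an absolute molecule count. That affects all three constructs, though not necessarily equally, and is unlikely to create a twentyfold gap.

Finally, matching fluorophore matches molecules, assuming one dye per chain, so the brush supplies about 150 µM peptide units against 2.5 µM free peptide. That is fair for comparing constructs, but doesn't justify multiplying the result by 60 as an efficiency gain.

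Report polymer uptake as 50% of Tat and about 20 times free peptide, measured as vehicle-subtracted mean fluorescence at 2.5 µM fluorophore after 30 minutes and heparin and trypsin treatment. Lead with the Tat comparison, since the small peptide signal is more sensitive to background subtraction. This figure includes endosomal material and doesn't establish cytosolic delivery.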